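A microscopist would naturally assume that warmth improves a slow stain by speeding diffusion. Yet when thawed, unfixed human brain soaks for weeks in Golgi-Cox solution, which picks out individual neurons, warmth lets the tissue digest itself. Far fewer neurons appear than in ice water. Any slow method gives its specimen time to decay.

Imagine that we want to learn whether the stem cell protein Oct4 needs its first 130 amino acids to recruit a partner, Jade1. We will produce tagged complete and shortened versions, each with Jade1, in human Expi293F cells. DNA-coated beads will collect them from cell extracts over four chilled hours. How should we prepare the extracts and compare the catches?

Once again, a measurement is racing the sample's own enzymes. The beads collect slowly, as the stain penetrates slowly, and whatever is destroyed meanwhile goes uncounted. Should shortened Oct4 perish first, we would wrongly declare the missing piece essential.

Here cooling is not enough. Early evidence suggests that this shortened protein is selectively destroyed even at 4 °C, probably by the proteasome, a disposal machine that common protease inhibitor mixtures hardly touch. Give every extract and binding buffer both the usual mixture and 20 µg/mL of the proteasome inhibitor MG-132, then check that both versions last through binding. Use the DNA site called MORE, which holds Oct4 in pairs and favours recruitment. Express each catch relative to that extract's starting Jade1, because complete Oct4 can reduce the supply.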